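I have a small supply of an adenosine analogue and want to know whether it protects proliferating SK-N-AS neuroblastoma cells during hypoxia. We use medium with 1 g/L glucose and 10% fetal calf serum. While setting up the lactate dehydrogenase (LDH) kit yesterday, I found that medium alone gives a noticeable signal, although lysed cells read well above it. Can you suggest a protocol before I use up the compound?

The usual first move is to get rid of that signal by leaving out serum. Unfortunately, most of the hypoxic damage can disappear with it. Serum drives costly protein synthesis, and idle cells seem able to survive on glycolytic ATP. Keep your full 10% before and during exposure.

Deal with the background by calculation: percent release = 100 × (sample − blank)/(maximum − blank). The blank is identical medium without cells, and the maximum comes from Triton-treated wells for each condition.

Save your analogue until you have tried serum and no serum at both oxygen levels for 24, 48 and 72 hours. Only one line underpins this advice, and lowering serum actually increases hypoxic killing in some non-neuronal cancers' cell lines. Aim for distinct, partial injury above normoxia.

Then gas fresh complete medium with 95% N₂/5% CO₂ for about 15 hours and swap it in, with analogue or vehicle, as hypoxia begins. Run 5 µg/mL cycloheximide alongside, since blocking translation should protect. If your compound works, check whether it too reduces protein synthesis.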